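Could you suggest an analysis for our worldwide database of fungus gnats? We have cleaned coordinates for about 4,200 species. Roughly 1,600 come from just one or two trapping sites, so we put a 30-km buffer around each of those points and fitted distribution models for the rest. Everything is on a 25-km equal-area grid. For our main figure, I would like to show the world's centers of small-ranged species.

The figure will depend most on how you weight those 1,600 species. Their buffers show where traps stood, and their real ranges are usually larger. If you use the standard inverse of range area, each gets an enormous score in a few cells, and trapping sites will rival true centers of endemism. Here is what I would do.

First, leave all species in and weight each by **1/(A + 60,000 km²)**, with A its mapped area. That constant is deliberately about twenty times a buffer's area, because it must extend to ranges your poorly known gnats could actually occupy. Without it, a single-site gnat is worth 35 species that each cover 100,000 km². Raising tiny ranges to two buffer areas still makes it worth 18. With the constant it is worth 2.5, yet it remains far ahead of a continent-wide species.

Second, add up the weights within cells and call the best 10% of land your centers.

Third, make six panels, using constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Cover that whole span, as panels with only small constants can agree simply by sharing artifacts.

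Fourth, move up the series and stop at the first panel where isolated spots around traps have mostly gone but small centers you have solid evidence for are intact. Overshooting erases those and leaves something close to richness. My suggested value comes from looking at maps and is unvalidated against real ranges, so trust this check. You may need less for a regional analysis or for weak dispersers with minute ranges. State which centers change between panels.

Finally, set your map beside smoothed record density. Train a random forest on log rarity, using density, climate, elevation, realm and the rarity of better-known taxa as predictors, and tune it with spatial cross-validation. Predict with density fixed at its maximum throughout. Flag the centers that are lost, and present any gained as candidates for future trapping.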